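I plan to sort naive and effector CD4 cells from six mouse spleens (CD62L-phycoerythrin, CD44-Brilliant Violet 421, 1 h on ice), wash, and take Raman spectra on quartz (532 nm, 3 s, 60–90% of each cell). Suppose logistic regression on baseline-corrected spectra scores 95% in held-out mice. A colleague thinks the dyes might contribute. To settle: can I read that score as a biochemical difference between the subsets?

Let's start with what the laser excites. Brilliant Violet 421 barely absorbs at 532 nm, so we can set it aside. Phycoerythrin absorbs strongly, and its 575 nm emission lands near 1,400 cm⁻¹, in the fingerprint region. It also marks the naive cells in every mouse, so holding out mice gives us no protection.

Now we need rough sizes. Assuming 10 mW over 30 square micrometres, we have 10²³ photons per cm² per second. A whole-cell Raman cross-section of 10⁻¹⁷ to 10⁻¹⁶ cm² then gives around 10⁷ photons in three seconds.

Could bleaching rescue us? At that intensity, phycoerythrin probably dies within milliseconds, but each molecule first emits roughly 10⁴ to 10⁵ photons. With 10⁴ or more labels per cell, we get at least 10⁸ to 10⁹ photons. Illumination before recording could remove most of that burst, but your plan includes no such step, and even a 1% remainder could rival subtle differences between subsets. Baseline correction removes the broad hump while leaving fitting residuals that a classifier can exploit.

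So we can't read the 95% as biochemical, because phycoerythrin alone could produce it, although the subsets probably do differ. We should isolate them by untouched negative selection, or sort with dyes that 532 nm doesn't excite, then retrain and test in held-out mice. Comparing stained and unstained aliquots of one subset would show the dye's contribution directly and test any prebleaching step. Only the accuracy that survives without the dye signal supports a biochemical difference.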